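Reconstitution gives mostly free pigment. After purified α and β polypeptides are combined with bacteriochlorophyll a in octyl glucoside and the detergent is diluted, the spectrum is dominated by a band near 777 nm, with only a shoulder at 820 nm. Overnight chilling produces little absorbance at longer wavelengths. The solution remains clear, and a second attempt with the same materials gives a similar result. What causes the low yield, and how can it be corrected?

The likeliest cause is that the octyl glucoside is still too concentrated for the amount of polypeptide present. B820 is in equilibrium with material absorbing at 777 nm, and excess micelles favour dissociation. Typically, the components are dissolved in about 4.5% detergent, diluted to 0.9%, and then taken to roughly 0.6 to 0.75%, around the critical micelle concentration. Check the arithmetic, then dilute an existing sample in small steps with detergent-free buffer, scanning after a few minutes each time. If 820 nm gains on 777 nm, continue until the ratio levels off or scattering begins. Next time, aim for a few micromolar of each polypeptide after dilution.

If dilution does little, suspect too little usable polypeptide relative to pigment. A clear solution does not exclude peptide left on the tube wall or in small aggregates. Dissolve the dry polypeptides in a little hexafluoroisopropanol, dry to a thin film, take up in concentrated detergent, and check recovery at 280 nm after spinning. Use equimolar α and β, and titrate in pigment towards two BChl per pair. If B820 plateaus early while 777 nm keeps growing, polypeptide is limiting. Keep acetone to a percent or two, and confirm that the final pH is about 7.5 to 8.5, because residual acid from HPLC can prevent histidine from binding the pigment.

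Damaged material comes next. Oxidised BChl shows a band near 680 nm in acetone, while bacteriopheophytin gives bands near 750 and 525 nm. Replace the pigment if either is prominent, and check the polypeptides for oxidation or truncation by mass spectrometry.

If the polypeptides are engineered, the ionic strength of an ordinary buffer may suppress already weak assembly, even when wild type tolerates it. Sensitivity depends on the construct, so check by trying 50 mM Tris, pH 8.5, without added salt (435 mg Tris base and 221 mg Tris hydrochloride per 100 mL).

The best fallback is to swap components individually with a known working set, such as Rhodospirillum rubrum polypeptides. Also try β alone, since many β polypeptides form B820 without α. Optimise B820 before chilling again. If it forms well but never shifts towards 870 nm, look at the α polypeptide or a requirement for carotenoid or calcium in your species. Test calcium in the same low-salt Tris, since phosphate precipitates it.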